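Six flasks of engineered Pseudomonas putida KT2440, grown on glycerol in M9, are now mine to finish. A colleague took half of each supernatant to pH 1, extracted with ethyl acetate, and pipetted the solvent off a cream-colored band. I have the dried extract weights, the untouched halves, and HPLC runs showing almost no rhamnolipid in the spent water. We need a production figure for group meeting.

That cream-colored band is an interphase, and it probably holds product the balance never saw. Empty water proves only removal, so extracting it again won't help. I'll bring the untouched halves to pH 3, since straying far in either direction thickens the band. Then I'll assay the starting liquid and the ethyl acetate by HPLC, multiply by their measured volumes, and divide organic mass by starting mass. The best pH isn't precisely established, so if the band persists or that recovery is poor, I'll compare nearby values before trusting any weights.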